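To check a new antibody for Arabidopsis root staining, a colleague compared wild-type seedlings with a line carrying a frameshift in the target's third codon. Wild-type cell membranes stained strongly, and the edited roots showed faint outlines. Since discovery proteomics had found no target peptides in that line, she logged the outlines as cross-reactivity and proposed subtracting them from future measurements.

Review: The antibody may be detecting its real target. Such an early frameshift can permit some translation, probably from a downstream ATG, at levels that proteomics misses. Subtracting that signal would understate every sample. Obtain a whole-gene deletion, verify its locus and lack of transcript, and stain all three lines together. Using unsaturated means, estimate the remaining fraction as (mutant − null)/(wild type − null). Call the outlines background only if mutant and null match across replicates. Meanwhile, subtract a no-primary control and log the remainder as possible residual protein.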